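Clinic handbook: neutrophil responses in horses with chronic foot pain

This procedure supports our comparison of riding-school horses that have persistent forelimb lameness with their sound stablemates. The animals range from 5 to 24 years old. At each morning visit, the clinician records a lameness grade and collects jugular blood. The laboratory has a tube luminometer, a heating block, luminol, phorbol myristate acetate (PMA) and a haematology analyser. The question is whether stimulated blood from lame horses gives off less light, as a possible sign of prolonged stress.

1. Reserve at least 90 minutes of recording per sample. With this recipe, horse blood peaks at about 50–60 minutes. The 10–15 minute peak familiar from pigs, badgers, bears and deer is a poor guide. Stopping at 30 minutes understates both peak and total output, and cannot separate a late response from a small one.

2. Begin within 30 minutes of venepuncture, because neutrophils change as blood stands. Obtain a neutrophil count from the same draw.

3. Mix 90 µl of 10⁻⁴ M luminol, 10 µl of heparinized blood and 10 µl of 10⁻⁵ M PMA, giving about 0.9 µM PMA. Prepare a second tube with buffer replacing PMA to show unstimulated output.

4. Hold both tubes in darkness at 37.5 °C and read them every 5 minutes. Cooling changes the reaction rate, so return them to the block promptly.

5. Plot a few pilot horses before fixing the duration. The expected timing has limited support, especially in healthy animals. Each curve must turn downward, and a maximum among the last readings calls for a longer run. Recheck after any change of species, PMA concentration or temperature. Isolated cells and other stimulants need their own time courses.

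6. Divide every reading by the neutrophil count, since more cells produce more light.

7. Compare complete curves in a mixed model with a random intercept per horse and autoregressive errors, because successive readings are correlated. Declare this as the primary analysis beforehand, as different summaries can give different conclusions. Test age using AIC or BIC, since output per cell appears to increase with age.

8. Give peak height and area as secondary results. They carry much the same information.

9. Interpret differences cautiously. The connection with stress is preliminary, and accompanying conditions such as gastric ulcers may contribute.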